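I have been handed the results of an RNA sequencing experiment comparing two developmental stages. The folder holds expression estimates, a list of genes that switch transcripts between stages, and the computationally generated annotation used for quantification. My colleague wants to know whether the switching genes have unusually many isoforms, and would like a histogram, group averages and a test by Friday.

First I need to count distinct transcripts for every gene in the unfiltered annotation and see how the frequency table ends. A sudden stop at a low or round number, particularly with genes heaped there, would suggest that the pipeline kept only so many. That last value would mean "at least this many". Plain averages would then shortchange the isoform-rich group most, which could hide the difference my colleague is after.

If I find such a stop, I'll end the histogram there with an open-ended label and give each group's share in that bin. I'll leave those genes out of both the switching and background averages, while keeping them in the expression results. This lowers the averages further and isn't a proven correction, so I'll describe them as covering only genes below the ceiling.

My background must pass the same filters, including having at least two isoforms. I'll run a permutation Wilcoxon test within expression strata, once without the ceiling genes and once with them tied at the top. Disagreement would mean the answer rests on uncertain counts. If the tail simply tapers away, everything stays in.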